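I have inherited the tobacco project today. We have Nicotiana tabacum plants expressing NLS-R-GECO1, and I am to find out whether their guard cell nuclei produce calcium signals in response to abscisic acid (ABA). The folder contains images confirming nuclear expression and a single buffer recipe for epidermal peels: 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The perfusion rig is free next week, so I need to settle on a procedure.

My first instinct is to use that recipe throughout. But in Arabidopsis, 20 µM CaCl₂ can keep guard cell nuclei fluctuating even with 50 mM KCl present. If tobacco behaves similarly, I would count buffer-driven peaks as ABA signals and divide by an inflated baseline. The remedy is to leave CaCl₂ out during recording, with no need for a chelator. That knowledge comes from one group using one sensor, and the mechanism is unknown, so I must test it in this species.

I will begin by imaging peels with and without added calcium for the entire recording length, switching only to vehicle. I want flat traces without calcium. If they wander, I will check the focus and look for calcium left in the chamber or tubing. I also need to see whether these otherwise wild-type cells respond to ABA under those conditions. Should they need external calcium, I will compare ABA plus restored calcium with restored calcium alone.

If the checks hold, this will be my routine.

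1. I will open stomata in the complete recipe for three hours in light.
2. Just before imaging, I will perfuse with the version lacking CaCl₂, since lengthy deprivation might dull the response. My baseline will be 30 frames taken ten seconds apart.
3. I will give 20 µM ABA in that same solution and follow the nuclei for 45 minutes, so that calcium does not return as an extra stimulus.
4. I will test the sensor in quiet nuclei with a closing five minutes of 100 mM CaCl₂.
5. I will compute y = (F − F₀)/F₀, with F₀ as the baseline mean, and count excursions that rise and fall by at least 0.5, checking this cutoff against the noise in tobacco.
6. Because peaks may be irregular, I will also total (y₁ + y₂)(t₂ − t₁)/2 over neighbouring frames to get each curve's area.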